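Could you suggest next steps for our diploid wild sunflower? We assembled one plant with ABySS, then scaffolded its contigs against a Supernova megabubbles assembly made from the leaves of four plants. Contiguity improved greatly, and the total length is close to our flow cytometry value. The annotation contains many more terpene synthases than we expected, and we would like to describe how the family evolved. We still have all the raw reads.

Hold off on the evolutionary analysis, because your extra genes may be alleles. A megabubbles guide carries both haplotypes and can pass them into the scaffolds, leaving many or most complete BUSCOs falsely doubled. Agreement with flow cytometry is no reassurance, since that value includes unassembled repeats.

Run BUSCO on both inputs, the scaffolds, and the annotation with one isoform per locus, to see where copies appear. If they come from the guide, rebuild it from a single plant, using one of the two pseudohap2 files. Re-exporting the pooled library is an untested remedy. Inspect the replacement for BUSCO duplication, stretches at half depth, and length beyond a single-plant k-mer estimate. Apply Purge Haplotigs if indicated, inspect again, and then scaffold.

To test the old duplicates, map one plant's reads to the nonredundant assembly and calculate mean depth per BUSCO. Divide the median for previously duplicated genes by the median for previously single-copy genes. A value around one indicates artifacts, while a value around two supports real copies worth keeping. Then recount your synthases.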